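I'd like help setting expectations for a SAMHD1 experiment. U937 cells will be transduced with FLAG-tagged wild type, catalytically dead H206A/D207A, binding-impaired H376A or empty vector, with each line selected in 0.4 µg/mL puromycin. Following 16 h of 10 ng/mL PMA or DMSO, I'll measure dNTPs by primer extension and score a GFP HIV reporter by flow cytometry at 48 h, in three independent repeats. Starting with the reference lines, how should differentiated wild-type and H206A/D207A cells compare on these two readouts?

Let's draw the two lines side by side. U937 cells have very little endogenous SAMHD1, so the construct supplies nearly all the activity. PMA slows cycling and dNTP synthesis, and favours the dephosphorylated, restrictive form of SAMHD1. Wild type can then drain the pool and slow reverse transcription, whereas H206A/D207A lacks the metal-binding residues needed for hydrolysis.

What else differs? The lines were selected separately, and equal puromycin resistance doesn't guarantee equal protein. But how large would that mismatch need to be? More or less of a dead enzyme still hydrolyses essentially nothing, so mutant abundance can't plausibly reverse the comparison. Wild type would have to be barely expressed, or absent from many cells, to erase it. Ordinary variation should change only the size of the effect. A FLAG blot after PMA will check this, and it matters more for H376A, where a partial defect could be confused with low expression.

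We also assume that PMA's own effects cancel. It changes dNTP supply, cell size and susceptibility to infection, so a comparison with DMSO mixes those changes with SAMHD1 activity. Between two equally treated lines, however, they should largely cancel. We therefore use PMA-treated empty vector as the baseline, express dNTPs per viable cell, and keep infection below saturation.

We should expect differentiated wild-type cells to have clearly lower dNTPs and fewer GFP-positive cells than H206A/D207A cells. As a rough estimate, both differences should be severalfold, although they need not match because reverse transcription depends nonlinearly on dNTP concentration. H206A/D207A should sit close to empty vector on both readouts. In the cycling DMSO cultures, we expect little or no restriction and a smaller dNTP difference.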